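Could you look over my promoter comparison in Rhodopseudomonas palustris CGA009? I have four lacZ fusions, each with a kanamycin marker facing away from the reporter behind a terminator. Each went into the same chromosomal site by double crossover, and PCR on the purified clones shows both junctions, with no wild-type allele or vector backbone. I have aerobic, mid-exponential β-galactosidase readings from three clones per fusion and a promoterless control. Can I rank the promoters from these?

Yes, rank them by their background-corrected activity.

Kanamycin becomes a concern in CGA009 when it has to maintain a replicating plasmid. It can hold pBBR1 carrying mRFP well, yet leave less than one plasmid per chromosome with lacZ cargo or an RSF1010 origin. Low activity could then reflect cells that lack the reporter. For such work, you would default to gentamicin, test how quickly and permanently it stops wild type, and measure copy number in the actual construct.

Your fusions are verified double crossovers in the chromosome. Every daughter cell inherits the reporter regardless of how well kanamycin kills, and the shared site makes gene dosage comparable. You have no reason to change markers or measure plasmid maintenance.

1. Confirm that the readings fall within the assay's linear range.
2. Normalize each to reaction time, culture volume and cell density.
3. Subtract the mean of the promoterless control.
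4. Report each fusion's mean and spread, treating clones as the replicates.

Leave promoters unranked relative to each other where clone variation obscures the difference.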